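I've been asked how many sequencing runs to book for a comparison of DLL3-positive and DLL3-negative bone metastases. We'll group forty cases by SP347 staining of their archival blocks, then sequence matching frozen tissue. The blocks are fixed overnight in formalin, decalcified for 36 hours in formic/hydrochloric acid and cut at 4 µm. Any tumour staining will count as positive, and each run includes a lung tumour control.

The booking depends on group sizes, so I need to trust the labels first. They will come from tissue given a harsh treatment that the control never receives. I'm inclined to think such treatment only removes signal, but altered material might also stain where it previously wouldn't. A control that skips the treatment can't show me either change.

Here that treatment is the day and a half in acid. Negative tumours could enter my positive group while weak expressers slip into the negative one, blurring any difference that we pay to sequence.

Prolonged formic/hydrochloric acid can give negative cells membranous SP347 staining as well as weaken real expression, which is typically granular and cytoplasmic. The cause is unknown, and the evidence is limited to a few cell lines, so I can't budget for a known error rate.

I'll have cytoplasm and membrane recorded separately. Granular cytoplasmic cases can join the positive group. Membranous-only cases will be "indeterminate, possible decalcification artefact" and join neither group, and I'll treat blank cases cautiously too. To resolve them, I'll request undecalcified tumour, ideally from the same lesion, since recutting the block changes nothing. Then I'll count the groups and book the runs.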